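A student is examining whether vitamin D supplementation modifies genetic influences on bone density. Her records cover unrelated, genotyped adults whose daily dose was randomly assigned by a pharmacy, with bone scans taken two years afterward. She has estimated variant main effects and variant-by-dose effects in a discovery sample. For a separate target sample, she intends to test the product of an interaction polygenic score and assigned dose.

**Question 1. Under what circumstances can a product like hers point in the wrong direction?**

It can do so when the exposure is heritable and the outcome modifies genetic effects on it. The measured exposure then brings part of the outcome into the product, creating bias that robust standard errors leave intact. In that case, one substitutes the exposure's polygenic score in the product, preserves the measured main effect, and repeats the analysis with the traits exchanged.

**Question 2. Do those circumstances hold for her data?**

They do not. Although circulating vitamin D is heritable, her exposure is the dose the pharmacy assigned at random. Neither bone density nor genotype could have shaped it, so her intended test is appropriate.

**Question 3. What exactly should she fit?**

She should sum target genotypes weighted by the discovery main effects to obtain S_add, and by the interaction effects to obtain S_int. After standardizing both, she fits density ~ S_add + dose + S_int + S_int×dose + covariates. She tests the product's coefficient against zero, using robust standard errors in case residual spread changes with dose.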